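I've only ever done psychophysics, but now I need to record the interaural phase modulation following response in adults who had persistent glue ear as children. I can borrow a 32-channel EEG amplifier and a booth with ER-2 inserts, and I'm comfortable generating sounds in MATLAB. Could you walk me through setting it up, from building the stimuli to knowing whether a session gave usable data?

Start with a 520 Hz tone, fully amplitude modulated at 81.6 Hz. Give the ears opposite carrier phases of ±45°, swapping every twelfth envelope minimum (6.8 reversals per second). Modulating at 40.8 Hz also works, but harmonics of the reversal response are stronger there and may inflate the envelope response, your quality check. Calibrate each ER-2 to 65 dB SPL in an ear simulator. Get audiograms and tympanograms, since residual conductive loss alters interaural cues.

Record Cz against averaged mastoids, sampling at 1 kHz or more, with impedances below 5 kΩ. Send triggers every 28 reversals through a spare soundcard channel, avoiding MATLAB timing jitter. Collect ten minutes, interleaved with five diotic (identical phase jumps in both ears), during a silent film.

Epoch on triggers, filter at 1 to 200 Hz, reject beyond ±100 µV, average, and F-test FFT peaks against neighboring bins.

Pilot on normal listeners, expecting 6.8 Hz only with reversals. Usable sessions show a significant 81.6 Hz response, similar across conditions, and noise near 6.8 Hz comparable to your pilots. Keep those lacking a reversal response, as that may be your finding.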